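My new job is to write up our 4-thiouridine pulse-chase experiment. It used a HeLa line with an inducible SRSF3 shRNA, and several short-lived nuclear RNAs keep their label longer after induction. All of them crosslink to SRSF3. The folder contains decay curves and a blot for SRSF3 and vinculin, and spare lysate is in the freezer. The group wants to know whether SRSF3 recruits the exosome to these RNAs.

These curves show slower decay, but I can't yet say why. Silencing SRSF3 in HeLa also brings down NEXT, the exosome's adaptor, and that could prolong these RNAs' lives whether or not they crosslink. Our blot should have included RBM7, ZCCHC8 and MTR4. I don't know how far they fall with our hairpin, so I'll thaw the lysates and probe for all three, plus RRP40, against dilutions of uninduced control. If they're down, or I can't measure them, I'll write that SRSF3 promotes turnover directly or indirectly, and explicitly raise NEXT depletion.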